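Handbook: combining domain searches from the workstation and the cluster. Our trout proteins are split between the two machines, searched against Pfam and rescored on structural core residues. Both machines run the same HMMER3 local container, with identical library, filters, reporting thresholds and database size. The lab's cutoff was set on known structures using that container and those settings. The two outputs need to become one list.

1. Treat the outputs as one search. Separate cutoffs are needed when rescored HMMER2 glocal and HMMER3 local hits are mixed, because HMMER3's wrong hits look more significant. Here a single program and configuration produced everything.
2. Concatenate the tables. The machine that handled a protein has no bearing on what its E-value means.
3. Apply the lab's usual cutoff to every row, since it was established for this very setup.
4. Save the container version with the list, so that others can reproduce it.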